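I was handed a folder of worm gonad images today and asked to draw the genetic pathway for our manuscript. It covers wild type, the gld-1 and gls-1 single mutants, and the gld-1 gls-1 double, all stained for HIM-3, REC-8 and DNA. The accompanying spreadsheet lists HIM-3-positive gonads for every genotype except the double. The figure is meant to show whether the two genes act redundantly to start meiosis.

Ordinarily I would read those counts as entry frequencies and draw two parallel branches, but that would rest the model on a false negative. HIM-3 is undetectable in gld-1 gls-1 even though the cells enter meiosis. With RNA regulators gone, a marker can vanish while the event it reports carries on. Perhaps they control HIM-3 expression, though the cause is unknown.

So the figure has to wait. First I'll reopen the other channels and look outward from each distal tip for a strong fall in nucleoplasmic REC-8 accompanied by crescent nuclei. Then I need fresh gonads, about 24 hours past mid-L4, stained with anti-phospho-SUN-1, anti-REC-8 and DAPI beside wild type. A zone of phospho-SUN-1 on nuclear envelopes beyond that boundary counts as entry. Stray positive nuclei don't, since they could be mitotic. This also tests our own strain, which matters because the evidence comes from just one allele combination.

I'll rebuild the spreadsheet with those fractions and list the markers. If the double enters, I can't claim that entry requires one gene or the other. Later meiotic defects remain a separate question.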